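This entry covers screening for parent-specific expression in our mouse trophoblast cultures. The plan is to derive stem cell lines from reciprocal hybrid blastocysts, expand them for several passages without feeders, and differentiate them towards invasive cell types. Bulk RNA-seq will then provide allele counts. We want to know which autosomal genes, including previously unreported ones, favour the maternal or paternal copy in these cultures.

Use the standard reciprocal-cross analysis. Dissected late-gestation mouse placenta needs more caution, because it includes the mother's cells and yields doubtful maternal calls even after correction. For that material, we hold novel maternal autosomal genes as unresolved until their bias is shown to be fetal. These lines come from embryos collected before implantation, so they contain no decidua or maternal blood, and their transcripts all come from the embryonic genome.

1. Use several independent lines from each cross direction. A single line can carry a clonal allelic preference that has nothing to do with parental origin.
2. Confirm each line's genotype and chromosome copy number. Gaining or losing a chromosome in culture changes allele fractions without any imprinting.
3. Align reads with strain variants masked, or against both parental genomes. This reduces the mapping advantage of the reference allele.
4. Put X-linked genes in a separate analysis. Male lines have only a maternal X, and female mouse trophoblast silences the paternal one.
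5. Calculate one strain's allele fraction when maternally inherited minus its fraction when paternally inherited. The score runs from −1 for paternal to 1 for maternal expression, and a simple strain preference cancels out.
6. Leave the score unadjusted for maternal tissue. There is none in the dish, so subtracting a contribution would introduce a false paternal shift.
7. Apply the same preset effect-size and multiple-testing thresholds to both parental directions. Keep a passing gene even if an atlas shows it in maternal interface cells, since those cells cannot have supplied these reads.
8. Confirm candidates with a second allele-specific assay in independent lines. Describe the findings as applying to cultured trophoblast, which is the material you measured.

Take maternal and paternal candidates into routine validation on equal terms.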